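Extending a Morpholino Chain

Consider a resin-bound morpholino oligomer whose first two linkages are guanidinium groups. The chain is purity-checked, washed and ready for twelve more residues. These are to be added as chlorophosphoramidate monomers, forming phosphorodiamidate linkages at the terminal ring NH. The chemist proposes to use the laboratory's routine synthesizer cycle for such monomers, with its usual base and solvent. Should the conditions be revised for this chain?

The usual approach is to carry over an established base, which fails when that base competes with the intended amine. This happens when iodine couples Fmoc-protected morpholino thymidine thiourea to morpholino uridine in dichloromethane. There, tetramethylpiperidine forms the major side products and lowers the yield, so excess N-ethylmorpholine should replace it.

That side reaction requires an activated thiourea. The twelve remaining residues arrive as chlorophosphoramidates, and no thiourea is activated in adding them. The existing guanidinium linkages do not alter this. Run the routine cycle with its usual base and solvent.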